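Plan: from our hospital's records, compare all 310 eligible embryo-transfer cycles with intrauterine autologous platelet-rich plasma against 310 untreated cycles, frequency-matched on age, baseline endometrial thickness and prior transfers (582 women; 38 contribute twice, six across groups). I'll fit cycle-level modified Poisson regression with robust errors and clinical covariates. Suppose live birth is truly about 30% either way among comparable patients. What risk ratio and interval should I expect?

At 30% live birth, you would have about 93 births in each group. Treating cycles as independent, the standard error of the log risk ratio is the square root of 0.7/93 + 0.7/93, or about 0.123. That gives a 95% interval extending by a factor of about 1.27 on either side of the estimate.

Cycles from the same woman are probably correlated, and ordinary cycle-level robust errors do not account for that. However, 544 of your 582 women contribute only once. Of the 38 pairs, 32 fall within one group and slightly increase the variance, while six span groups and slightly reduce it. The variance multiplier is roughly 1 plus the correlation times (64 − 12)/620. With a plausible correlation of 0.3, the standard error grows by about 1%, and even perfect correlation adds only about 4%. Clustering on woman is easy and appropriate, but it would barely move the limits. Second cycles also tend to follow failures, but there are too few here to distort the comparison much, and you account for prior transfers.

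The other concern is that clinicians may choose platelet-rich plasma for women with a poorer outlook. That could pull the ratio below one if important reasons for treatment go unrecorded. Your matching addresses the main indications, though, and your supposition of about 30% in comparable patients gives no reason to build in a shift. Keep the matching variables in the model.

Expect an adjusted risk ratio near 1.0, with a 95% interval of roughly 0.79 to 1.27, changed only slightly by covariates or clustering. Your actual estimate will vary by chance, falling between about 0.88 and 1.13 two times in three. Such a result would show no evidence of an association, while remaining compatible with live birth about six percentage points lower or eight points higher with treatment.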